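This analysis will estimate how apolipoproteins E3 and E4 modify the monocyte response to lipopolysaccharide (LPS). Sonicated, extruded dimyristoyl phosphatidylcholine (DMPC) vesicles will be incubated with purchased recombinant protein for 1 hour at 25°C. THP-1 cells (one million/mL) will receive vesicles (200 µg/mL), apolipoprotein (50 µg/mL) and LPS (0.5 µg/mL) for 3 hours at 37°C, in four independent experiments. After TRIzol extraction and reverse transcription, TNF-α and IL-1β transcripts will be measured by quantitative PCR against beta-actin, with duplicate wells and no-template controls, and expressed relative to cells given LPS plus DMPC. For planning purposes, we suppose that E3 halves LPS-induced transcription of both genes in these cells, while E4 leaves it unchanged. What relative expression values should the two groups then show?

Recombinant apolipoproteins can carry endotoxin, and at 50 µg/mL even modest contamination could stimulate otherwise resting monocytes. Here, however, every compared culture already receives 500 ng/mL of LPS. At a typical supplier limit of 1 endotoxin unit per µg, the protein would add roughly 5 ng/mL, or about 1% of that already strong stimulus. This is too little to create or conceal a twofold difference. The DMPC vesicles could bind some LPS or affect the cells, but they are present at the same concentration in the reference group, so their contribution is built into the baseline. Any basal effect of diluted protein buffer should likewise be small beside LPS induction.

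The E3 group should therefore show relative expression of about 0.5 for both TNF-α and IL-1β, and the E4 group about 1.0, with LPS plus DMPC set to 1. Unstimulated transcript levels are low enough that halving the induced response essentially halves the total. With near-complete doubling per cycle, E3 will give a ΔΔCt of about +1 after normalisation to beta-actin, and E4 a ΔΔCt of about 0.

Duplicate wells will be averaged, and groups will be compared on the ΔCt scale, paired within each of the four experiments. Fold changes will be reported with confidence intervals. Values near 0.5 and 1.0 will be read as E3 suppressing the LPS response by about half, with no detectable effect of E4 under these conditions.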